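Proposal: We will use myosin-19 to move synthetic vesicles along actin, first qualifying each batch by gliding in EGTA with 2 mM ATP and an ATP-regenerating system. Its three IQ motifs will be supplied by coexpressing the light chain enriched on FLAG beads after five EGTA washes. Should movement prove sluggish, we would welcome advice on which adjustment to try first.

Review: Most readers would blame sluggish movement on ATP running out, but your regenerating system takes care of that.

My concern is that the parts list comes from a repeatedly rinsed sample. Rinsing removes short-lived partners along with contaminants, while the durable ones remain and make the result look complete. The gene regulator YAP1 is a familiar casualty: it leaks from nuclei during isolation and appears soluble, even as the histone controls stay put.

Here the reassuring survivor will be the regulatory light chain, and the probable casualty is calmodulin. You would build a motor with vacant sites, and might abandon it as a poor transporter.

An EGTA pulldown reports myosin-19's tightest binder and can show no calmodulin enrichment at all, even though the functional motor in EGTA appears to carry two calmodulins and one regulatory chain. Please make the first contingency a gliding titration of 0–10 µM calmodulin, with regulatory chain tested separately and in combination. Add a parallel pulldown in 1 mM calcium, where this myosin does retain calmodulin, but keep calcium out of transport buffers because it lowers speed. Simply adding more regulatory chain helps little and slows the calmodulin-supplemented motor, probably by competition. If your titrations follow this pattern, coexpress both chains, add free calmodulin during purification, and supplement the vesicle assays with saturating calmodulin alone.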